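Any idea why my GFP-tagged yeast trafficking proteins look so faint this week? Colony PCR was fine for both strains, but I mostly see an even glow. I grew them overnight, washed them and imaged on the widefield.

My first suspect is the overnight culture. By morning, yeast have usually exhausted their glucose, so trafficking slows, many coat proteins and regulators leave their membranes, and autofluorescence rises. Dilute to OD600 0.1 to 0.15 in fresh synthetic complete medium with 2% glucose, grow for four to six hours, and image at about 0.5. Bring the untagged parent and, if possible, a strain with known bright puncta, and use identical settings for all.

If that doesn't restore the pattern, I'd check these in order.

1. The wash may be starving them. Even several minutes in water or PBS can disperse some trafficking proteins. Spin gently, mount in medium containing glucose, and image within ten minutes.

2. Background may be hiding the signal, especially if the untagged parent glows just as much. YPD fluoresces strongly, and ade2 strains accumulate fluorescent pigment in the vacuole. Use low-fluorescence medium without riboflavin and folic acid, adding 100 mg/l adenine if needed.

3. The microscope settings may have changed, in which case the bright control will look poor too. Check the filter cube, neutral density filters and camera port. Use a 100× oil objective of about 1.4 NA, try 200 to 500 ms, and take a short z-stack. Focus in brightfield, because weak GFP can bleach while you search.

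4. The fusions may be scarce or faulty, particularly if these strains have never looked good. Colony PCR confirms integration but not reading frame or function, so sequence the junctions and run an anti-GFP blot. A weak full-length band calls for mNeonGreen or tandem GFP. Mostly free GFP suggests cleavage or vacuolar degradation. A strong, intact but diffuse fusion may need the tag moved, and Rabs and most SNAREs need it at the N terminus.

For a quick test today, give some of the overnight cells fresh glucose medium for 20 to 30 minutes. If puncta appear, you have your explanation.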